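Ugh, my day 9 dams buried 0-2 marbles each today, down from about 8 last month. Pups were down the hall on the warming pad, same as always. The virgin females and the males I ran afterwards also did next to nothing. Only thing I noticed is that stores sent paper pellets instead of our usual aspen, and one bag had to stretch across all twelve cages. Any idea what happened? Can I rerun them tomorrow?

It's almost certainly the bedding. Paper pellets don't flow over marbles as aspen does, and one bag across twelve cages probably left too shallow a layer to dig in. The virgins and males failing too points away from anything specific to the dams or pup separation.

Yes, you can rerun tomorrow, provided you have aspen and your protocol allows another separation.

- Get your usual aspen, enough for about 5 cm per cage or whatever depth you used last month. Borrow some if stores can't deliver.
- Run a few of today's virgins or males first. If they bury normally, go ahead with the dams.
- Keep the time of day, session length and pup arrangements the same, and rerun all the dams, whatever they scored.
- Record it as day 10 and a second exposure. Burying generally tolerates repeat testing, but comparisons within this cohort will be safer than pooling with last month's day 9 data.

If you can't get aspen by tomorrow, wait a day or two, since more pellets are unlikely to fix it. If the check mice still don't bury on aspen, hold the dams and ask about building noise, lighting changes or new cleaning products.

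Log today's run as a bedding failure, and set aside enough aspen from one batch to finish the study.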